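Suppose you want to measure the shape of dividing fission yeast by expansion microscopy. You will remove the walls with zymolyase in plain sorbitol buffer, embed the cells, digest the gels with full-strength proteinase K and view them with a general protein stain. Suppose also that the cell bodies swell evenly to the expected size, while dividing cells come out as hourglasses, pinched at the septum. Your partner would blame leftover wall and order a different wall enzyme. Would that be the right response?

**1. When should poor expansion make you look beyond the choice of wall enzyme?**

Look further when proteinase K has been cut to a minimum to spare a fluorescent protein. At 3 U/ml, adding PMSF during wall removal with Lallzyme leaves fission yeast unexpanded, partly expanded or distorted. The favoured explanation is that the weak protease in Lallzyme normally does some of the necessary protein digestion. In that regime, you leave out the inhibitor and tune both digestions together.

**2. Does that concern apply to these hourglasses?**

No. Proteinase K is at full strength, the buffer contains no inhibitor, and the cell bodies expand properly. The defect is confined to the septum, a site that zymolyase can leave unexpanded. Incomplete wall removal is the sensible reading.

**3. What should you change?**

Change the wall enzyme, as your partner suggests. β-Glucuronidase lets these sites expand even though it has no detectable protease activity. Digest the next batch with β-glucuronidase, keep proteinase K at full strength, and measure the dividing cells once their septa expand with the rest.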